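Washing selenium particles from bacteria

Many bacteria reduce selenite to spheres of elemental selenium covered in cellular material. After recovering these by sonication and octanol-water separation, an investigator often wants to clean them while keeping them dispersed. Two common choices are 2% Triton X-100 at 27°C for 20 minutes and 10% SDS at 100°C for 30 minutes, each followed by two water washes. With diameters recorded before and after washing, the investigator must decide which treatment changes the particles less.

Diameter alone cannot settle this, because cap loss and aggregation are separate outcomes. Triton removes less of the lipid-rich cap, yet can aggregate particles more, possibly by disturbing a stabilizing inner layer. Boiling SDS removes most protein, while diameter may hold steady or rise as cap is lost. This conflict occurs even within one strain and remains unexplained.

Divide three independent batches into untreated, Triton and SDS portions, and measure both outcomes in triplicate.

For composition, pellet and resuspend the particles, assaying the supernatant separately. Measure protein by Coomassie staining on filter paper and extracted lipid by sulfo-phospho-vanillin. Measure carbohydrate directly on the particles with phenol-sulfuric acid, adding chemically made selenium nanoparticles to the standards to match background absorbance. Express each per milligram of dry particles. The fraction removed is 1 − treated/untreated.

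For aggregation, record diameter, polydispersity and zeta potential in water, and examine several electron microscopy fields.

The ranking of the detergents rests on one laboratory's work, and results elsewhere are mixed. Confirm it on your material before choosing a wash.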